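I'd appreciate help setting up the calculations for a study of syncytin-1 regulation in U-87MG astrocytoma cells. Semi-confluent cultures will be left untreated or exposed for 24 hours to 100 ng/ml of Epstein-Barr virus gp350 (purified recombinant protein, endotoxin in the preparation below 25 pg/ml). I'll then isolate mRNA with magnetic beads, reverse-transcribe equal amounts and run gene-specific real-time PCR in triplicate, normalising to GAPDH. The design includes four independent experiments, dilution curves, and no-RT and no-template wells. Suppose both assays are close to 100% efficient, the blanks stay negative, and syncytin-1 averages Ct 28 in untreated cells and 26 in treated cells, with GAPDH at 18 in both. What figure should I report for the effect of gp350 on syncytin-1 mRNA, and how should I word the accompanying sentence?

At 100% efficiency, each PCR cycle doubles the product, so reaching threshold one cycle earlier means twice as much starting template. Your ΔCt is 28 − 18 = 10 in untreated cells and 26 − 18 = 8 in treated cells. This gives a ΔΔCt of −2 and an expression ratio of 2² = 4.

With a recombinant protein, I would consider whether endotoxin could be the real stimulus. However, yours is below 25 pg/ml before any further dilution, whereas nanogram-per-millilitre concentrations are normally used to stimulate astrocytic cells. That trace is very unlikely to explain the response.

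Report a fourfold increase. Average the technical triplicates, calculate one ΔΔCt per experiment, and obtain the mean and 95% confidence interval from those four values before converting to fold change.

You could write: "Exposure of U-87MG cells to EBV gp350 (100 ng/ml, 24 hours) increased GAPDH-normalised syncytin-1 mRNA fourfold relative to untreated cells (95% CI [lower] to [upper]; four independent experiments)."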